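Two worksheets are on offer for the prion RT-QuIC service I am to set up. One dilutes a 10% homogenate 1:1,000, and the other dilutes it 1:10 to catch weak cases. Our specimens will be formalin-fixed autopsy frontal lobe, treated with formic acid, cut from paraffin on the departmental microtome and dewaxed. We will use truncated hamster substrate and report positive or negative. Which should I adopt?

The argument for the second sheet considers only what happens to true cases. A yes-or-no test depends on the distance between two groups, and a change that raises both may leave me less able to tell them apart.

Relative to tissue, the sheets give 10⁻⁴ and 10⁻². Experience with frozen brain would make me expect inhibition at 10⁻², but dewaxed brain amplifies there, probably because the solvents extract inhibitors. The trouble is that negatives can react as well, so I could report prion disease in someone who never had it. Laboratories differ on this, and no one knows why. Our communal microtome offers a route to the same mistake.

I'll start from the first sheet, accepting that it may miss a few weak cases. Every block will be faced with a new blade and sampled with a second new one. To validate the choice, I'll take known positives, some weak, and a few dozen negatives through 10⁻² to 10⁻⁸, all with the same formic acid treatment. Any reactive negative or doubtful specimen gets recut with two more blades. Merely rerunning it might clear a random reaction, but could reproduce carry-over. Once that is excluded, I'll keep 10⁻⁴ as our sole reporting dilution unless another separates the groups better.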